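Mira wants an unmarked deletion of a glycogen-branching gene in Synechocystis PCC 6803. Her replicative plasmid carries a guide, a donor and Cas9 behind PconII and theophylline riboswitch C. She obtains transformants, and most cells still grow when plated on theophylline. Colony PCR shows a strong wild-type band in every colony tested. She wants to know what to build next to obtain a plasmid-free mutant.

**Why might editing have failed?**
Her cassette probably makes too little induced Cas9 to clear roughly twenty chromosome copies. Being weak does not make riboswitch C tight, either, because it also leaks.

**What should replace it?**
She should pair a strong promoter with a tight switch, using Ptrc, its 5′ UTR and constant region, and riboswitch B. Low leak preserves transformants, while 0.25 mM theophylline induces enough Cas9 to edit.

**How does she remove the plasmid?**
She includes PnrsB driving LVA-tagged MazF, plates segregated mutants on nickel and confirms loss.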